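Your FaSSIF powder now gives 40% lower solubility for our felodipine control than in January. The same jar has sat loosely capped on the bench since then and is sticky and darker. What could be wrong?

The powder has most likely absorbed moisture and degraded, so replace the jar. Stickiness points to water uptake and darkening to lecithin oxidation, and neither drying it nor weighing extra will restore it.

The possible contributors, likeliest first, are these:

1. Oxidised and hydrolysed lecithin has changed the mixed micelles that dissolve felodipine. Only fresh powder fixes this.
2. Absorbed water means that each weighing delivers less bile salt and lecithin, although that alone is unlikely to explain 40%.
3. The control assay has drifted. Felodipine is light-sensitive and can bind to filters, so use fresh standards and amber glass, and discard the first filtrate.

To confirm, run old and new powder side by side in triplicate, at 2.24 g/L for original FaSSIF, in the same pH 6.5 buffer. Let both stand for two hours, then shake with the same felodipine lot for 24 hours at 37 °C. If the new powder restores January's value, you have your answer. If both read low, check the standards, final pH, temperature and felodipine solid form.

Keep the replacement tightly closed in the fridge, and let it reach room temperature before opening to prevent condensation. Use prepared medium within 48 hours. Flag results obtained since the last passing control, and repeat any that informed a decision, because the error will differ between compounds.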